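In 10 mM magnesium, the repair enzyme APE1 rapidly cuts DNA where a base is missing, but hardly touches such sites carrying a peptide. With little magnesium and slight acidity, it slowly cuts those too. Nobody knows why. A recipe established for the familiar case can make a variant seem incapable when it merely has different requirements.

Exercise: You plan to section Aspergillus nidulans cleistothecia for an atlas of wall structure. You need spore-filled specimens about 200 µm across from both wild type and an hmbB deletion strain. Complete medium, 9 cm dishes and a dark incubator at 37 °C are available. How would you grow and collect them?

Solution: The two strains resemble the two DNA substrates, and the customary taped plate is the standard buffer. It supplies good wild-type specimens, but the mutant's are mostly under 100 µm and nearly barren. You might abandon half the atlas, believing that larger ones cannot form. Simply reversing the setting fails here, as ordinary unsealed plates are also poor. The mutant seems to want partial oxygen restriction.

Grow both strains on 40–45 mL of agar per dish, never sealed. Pick the scarce full-sized mutant bodies from the colony rim, and label them as a selected class. Allow four to six weeks for them to fill. Viability collapses over that period, so use the earlier harvest if you also want any living spores.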